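Halving a legume root nodule is meant to reveal whether it houses symbiotic bacteria, with pink meaning yes. Chickpeas given the hormone cytokinin, however, can grow uninfected swellings that also turn pink, so colour overstates infection in treated plants.

Marine ecologists similarly detect the diatom genus *Pseudo-nitzschia* with supposedly exclusive PCR primers. In Arctic water, these also amplify a diatom of another genus, adding a false species to the list. Each test has been carried into a setting where something else can pass it.

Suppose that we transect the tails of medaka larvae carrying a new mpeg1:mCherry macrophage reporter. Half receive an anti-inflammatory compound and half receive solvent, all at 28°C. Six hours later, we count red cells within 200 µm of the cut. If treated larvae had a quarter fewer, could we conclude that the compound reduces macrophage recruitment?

Again one signal assigns identity on unfamiliar ground, where anything sharing it joins the count. Red fluorescence corresponds to the pink interior or PCR product, and neutrophils are the likely intruders. If they glow too, blocking them alone could explain the drop.

In zebrafish larvae, mpeg1:mCherry (gl23) does label some neutrophils. Paired with the neutrophil reporter mpx:GFP (i114), it leaves about one labelled cell in seven double-positive at six-hour tail wounds. Colour-swapped lines give only about one in fifty, so for medaka this remains a suspicion.

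Before concluding anything, add a green neutrophil reporter validated in medaka and inspect individual optical slices. Score cells evenly filled with both colours as neutrophils, checking by timelapse that they move like them. Claim a macrophage effect only if the red-only count falls.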